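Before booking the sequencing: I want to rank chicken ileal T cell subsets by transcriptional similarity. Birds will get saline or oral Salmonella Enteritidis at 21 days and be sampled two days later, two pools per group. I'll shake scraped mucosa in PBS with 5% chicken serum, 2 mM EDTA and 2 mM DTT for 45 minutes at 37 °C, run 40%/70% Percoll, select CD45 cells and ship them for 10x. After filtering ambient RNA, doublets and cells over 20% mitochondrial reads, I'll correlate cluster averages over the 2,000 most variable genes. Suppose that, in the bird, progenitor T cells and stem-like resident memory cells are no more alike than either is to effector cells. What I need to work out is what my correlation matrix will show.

Forty-five minutes at 37 °C is long enough to induce FOS, JUN and heat-shock transcripts, and the mitochondrial filter won't remove those cells. Could that pull the progenitor and stem-like memory clusters together? It would have to be strong in those two, weak in effectors, and large enough to outweigh their identity genes. All the subsets share the same tube and treatment, and effectors mount this response too. Stress genes should make up roughly a few dozen to a hundred of the 2,000, alongside large differences in cytotoxic, chemokine and differentiation genes. A broadly shared addition of that size may lift all the correlations slightly, but is unlikely to single out one pair.

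Cluster averages should correlate positively anyway, because these are all T cells, so the ranking is what I should read. I expect the matrix to reflect the biology: the progenitor versus stem-like memory correlation will be about the same as, or lower than, each one's correlation with effectors, and they won't stand out as a distinctly similar pair.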